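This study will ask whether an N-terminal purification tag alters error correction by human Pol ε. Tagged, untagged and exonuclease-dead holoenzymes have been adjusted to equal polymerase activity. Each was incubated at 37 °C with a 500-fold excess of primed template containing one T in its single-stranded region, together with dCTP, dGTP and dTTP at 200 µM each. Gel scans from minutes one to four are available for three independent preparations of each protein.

The analysis will treat increased read-through as a sign of reduced fidelity in the standard way. That interpretation can break down when the test base is C and dGTP is withheld, because normal Pol ε then misinserts A and proceeds about as often as exonuclease-dead enzyme. The test base here is T, so the existing scans are suitable.

For every lane, we will subtract background and compute percent bypass as 100 × full-length / (full-length + stalled). Unextended primer will not enter the denominator. A time course will qualify if product accumulates, substantial primer persists and the percentage shows no trend. Reactions with increasing percentages will be repeated with less enzyme.

Qualifying time points will be averaged to give one value per preparation. We will report the difference between tagged and untagged enzyme with its confidence interval, alongside the exonuclease-dead value. Since agreement between laboratories is incomplete, we will confirm that exonuclease-dead bypass exceeds untagged bypass on this template. A shift of the tagged enzyme towards the exonuclease-dead value will then be read as evidence of weakened proofreading under the assay conditions.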